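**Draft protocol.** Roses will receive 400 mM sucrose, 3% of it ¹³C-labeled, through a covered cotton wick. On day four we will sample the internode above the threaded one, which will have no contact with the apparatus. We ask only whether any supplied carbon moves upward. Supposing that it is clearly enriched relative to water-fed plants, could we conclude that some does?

**Comments.** A concentrated solution crossing fibers may leave solids behind, probably through drying. In rose, sugar can do so on covered wicks from 300 mM, so these plants may well be underdosed. That would undermine a negative result or a dose estimate, for which rachis feeding would be needed. But sugar stuck on cotton cannot enrich tissue that it never touches. Your supposed result would establish upward movement however much stayed behind, so proceed as drafted.

1. Thread the wick through a 0.5 mm hole about 5 mm below the node.
2. Sample labeled and water-fed plants on day four.
3. Report clear enrichment as showing that some supplied carbon moved upward.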